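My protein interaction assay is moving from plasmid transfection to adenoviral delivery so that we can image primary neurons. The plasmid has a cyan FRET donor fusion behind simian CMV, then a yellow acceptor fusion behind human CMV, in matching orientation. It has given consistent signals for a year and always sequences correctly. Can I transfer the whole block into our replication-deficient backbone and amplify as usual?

Redesign it first, with EF1α driving the donor, human CMV driving the acceptor, and two different polyadenylation signals. Stability as a plasmid does not guarantee stability as a virus. During adenoviral growth, your related promoters can recombine although their identity is only around 61%. After just three passages, almost all particles could lack the donor, giving you yellow neurons with little FRET. EF1α helps because it is unrelated to CMV.

The evidence is slim, so compare donor-to-backbone qPCR ratios in the finished virus and its plasmid. A clearly lower viral ratio indicates loss.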